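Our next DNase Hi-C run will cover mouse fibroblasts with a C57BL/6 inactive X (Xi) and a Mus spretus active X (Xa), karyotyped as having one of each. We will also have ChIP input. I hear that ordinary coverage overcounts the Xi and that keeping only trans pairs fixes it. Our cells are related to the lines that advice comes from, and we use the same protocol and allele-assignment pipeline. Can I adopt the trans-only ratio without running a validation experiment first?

Yes. With those cells, that protocol and that pipeline, you can make it your default now. Cis pairs, which link two sites on one chromosome, push the apparent Xi abundance up by roughly a tenth to a fifth. Normalizing to the whole genome leaves that excess in place. Restricting the count to trans pairs brings cells like yours to within a few percent of 1.

Keep deduplicated primary alignments with mapping quality of 30 or more, and select allele-assigned pairs whose ends lie on different chromosomes. Count the ends, then calculate within each library:

Xi/Xa = (C57BL/6 X ends / spretus X ends) / (C57BL/6 genome ends / spretus genome ends)

Glance over the individual autosomes for imbalances that would shift the baseline. As part of the same analysis, list the all-pairs and ChIP input ratios alongside, trusting the input if it differs from the trans value.

If a later culture departs from 1, trans counts may not size the change accurately, so karyotype it again. For this run, go ahead and report the trans-only ratio.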